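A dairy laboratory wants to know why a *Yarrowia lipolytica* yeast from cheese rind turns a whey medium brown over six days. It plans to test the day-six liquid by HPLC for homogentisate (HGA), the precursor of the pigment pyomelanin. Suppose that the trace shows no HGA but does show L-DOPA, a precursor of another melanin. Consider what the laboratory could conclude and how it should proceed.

**1. Would that trace exclude pyomelanin?**

It would not. The bacterium *Aeromonas media* WS, shaken in LB at 30°C, makes pyomelanin, yet its HGA peaks around day one and becomes undetectable by day two, a day before darkening finishes. Whether this yeast in whey behaves similarly needs checking, because the same loss would produce a false negative. L-DOPA alone does not identify the pigment either, as colourless *Aeromonas* cultures can contain it.

**2. What should be collected?**

Take cell-free liquid at intervals of 6 to 12 hours, from before browning until it is complete. Read its absorbance at 400 nm, add one-tenth volume of glacial acetic acid, spin again, and freeze promptly at −20°C. Try the earliest coloured sample and the final one first, alongside an HGA standard and a spiked sample.

**3. How do the results guide the work?**

HGA in the final sample permits late testing. HGA only in the early one calls for early testing. Two blanks call for verifying spike recovery and analysing the remaining tubes. If the yeast can be modified, delete and restore its counterpart of *hppD*, the gene for the HGA-forming enzyme, and assign pyomelanin if HGA and colour both follow the gene.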